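When S0859 alters neuronal firing, it is tempting to credit the bicarbonate transporters it is sold to inhibit. Yet a working dose can also silence GABA-A receptors, which carry much of the network's inhibition, and washing the drug out cannot separate the two actions.

Bafilomycin, used to stop lysosomal digestion, also disables the proton pump in the Golgi. After prolonged treatment, a Golgi protein can pile up there, probably because its exit stalls, so its normal delivery to lysosomes is underestimated. Both drugs alter something next door to the process under study.

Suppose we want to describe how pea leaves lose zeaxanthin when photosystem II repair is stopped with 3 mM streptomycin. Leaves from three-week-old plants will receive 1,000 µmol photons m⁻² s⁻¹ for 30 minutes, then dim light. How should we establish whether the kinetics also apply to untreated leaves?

Here too, an inhibitor sits beside a process assumed to carry on normally, and any spillover will pass for ordinary biology. The neighbour is zeaxanthin epoxidation, whose normal speed would be underestimated.

Streptomycin slows it even when Fv/Fm matches the controls, despite the epoxidase being nuclear-encoded. The action appears indirect, possibly through blocked repair, so a clean result on isolated thylakoids won't clear the drug.

1. Infiltrate dark-adapted leaves with water or streptomycin for one hour.
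2. Sample before and after exposure, and through four hours at 10–20 µmol photons m⁻² s⁻¹.
3. Read Fv/Fm after five dark minutes, then freeze that tissue for pigment HPLC.
4. Compare the declines in de-epoxidation state, and take normal kinetics only from the water group.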